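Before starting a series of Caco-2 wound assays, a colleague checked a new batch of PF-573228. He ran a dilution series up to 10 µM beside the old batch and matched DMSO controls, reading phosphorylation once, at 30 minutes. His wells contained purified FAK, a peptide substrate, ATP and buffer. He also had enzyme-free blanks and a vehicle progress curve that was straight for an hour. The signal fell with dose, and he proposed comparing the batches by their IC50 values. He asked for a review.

These readings arise as FAK transfers phosphate from ATP to the peptide. While product accumulates steadily, the amount present at a fixed time measures the enzyme's rate, and an inhibitor reduces it.

A single reading can mislead when the drug is given to living cells and a downstream kinase is used to judge it. In Caco-2 cells in serum, PF-573228 can raise phospho-ERK within an hour and leave it high a day later, although FAK phosphorylation and migration drop. Lost feedback is one untested explanation, and action on another target is possible. Findings in other cells are mixed, so anyone treating cultures should check the direction early and late.

His wells, however, hold purified FAK. They contain no ERK and no cellular network that could respond to the drug, and the signal comes directly from the target's activity. His single reading is appropriate, and he should proceed as proposed.

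1. Subtract the mean enzyme-free blank from every reading.
2. Calculate percent activity as 100 × corrected inhibitor signal / corrected DMSO signal.
3. Plot activity against log concentration, and fit a four-parameter logistic curve for each batch.
4. Confirm that the dilutions cover both plateaus and that both batches were run with the same enzyme, ATP and DMSO concentrations. ATP matters because this inhibitor competes with it, so more ATP raises the apparent IC50.
5. Repeat with independently prepared dilutions, and report the ratio of new to old IC50 with its confidence interval.
6. Accept the batch if that interval lies within the laboratory's usual tolerance.

The progress curve already places 30 minutes within the linear range, so the comparison needs no extra sampling times. The falling signal can be read as FAK inhibition, just as he read it.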